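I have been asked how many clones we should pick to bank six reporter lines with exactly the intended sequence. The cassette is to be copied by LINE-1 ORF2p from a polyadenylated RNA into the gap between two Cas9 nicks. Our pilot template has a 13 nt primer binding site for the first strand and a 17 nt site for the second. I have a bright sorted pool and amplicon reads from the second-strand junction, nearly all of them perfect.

The end nobody sequenced is the first-strand junction, and it has only 13 nt of pairing. ORF2p favors poly(A) and extends mismatched primers, so it apparently can start on the tail, adding unwanted bases while cells stay bright. I should budget for only about half of those junctions being clean, and sequence that end before setting a clone count. Better still, I can rebuild both sites near 30 nt, which may give roughly 80% at similar efficiency. Going to 50 nt risks fewer insertions. These figures have thin support, so our own reads will decide.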